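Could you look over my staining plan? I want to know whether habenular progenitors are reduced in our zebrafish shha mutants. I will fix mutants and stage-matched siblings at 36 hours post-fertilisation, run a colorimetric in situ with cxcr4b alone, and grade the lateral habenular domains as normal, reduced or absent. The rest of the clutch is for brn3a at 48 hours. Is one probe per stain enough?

Yes, one probe is enough. The time when cxcr4b misleads is around 28 hours, when habenular expression has barely begun and a pair of patches near the midline, present even in smoothened mutants, can be taken for habenulae. You are fixing at 36 hours. By then the lateral habenular domains stain robustly in wild types and can be read apart from the pineal, so a reduction will be visible with an ordinary in situ. Your matched siblings take care of developmental delay. Run the stains and grade them as you propose.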